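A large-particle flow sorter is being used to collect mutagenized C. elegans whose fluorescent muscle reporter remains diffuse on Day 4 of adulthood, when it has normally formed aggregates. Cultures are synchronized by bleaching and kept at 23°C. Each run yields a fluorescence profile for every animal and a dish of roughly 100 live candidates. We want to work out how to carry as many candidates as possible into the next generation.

A sorted mutation survives only if its carrier breeds. If N animals are collected, a fraction f reproduce, and each fertile animal leaves b viable offspring, then N × f candidates are represented among N × f × b progeny. Sorting longer raises only N.

By Day 4, self-sperm are largely spent, so f × b is small. Young males supply sperm, but the yield still depends on the aged mother's capacity to reproduce.

Her earlier treatment therefore matters. FUdR inhibits DNA synthesis, which suggests that it could only lower the yield. Yet one day of exposure at the onset of adulthood can raise f × b above that from mating alone. This step is empirical, with little evidence behind it and no established mechanism.

The procedure thus combines both measures. Give 25 µM FUdR between hours 48 and 72 after egg preparation, wash onto seeded, drug-free plates, sort at hour 144 without azide, and add Day 1 males.

Estimate f and b in sorted, mated wild type, both pulsed and untreated. To recover about K candidates, collect N = K/f animals.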